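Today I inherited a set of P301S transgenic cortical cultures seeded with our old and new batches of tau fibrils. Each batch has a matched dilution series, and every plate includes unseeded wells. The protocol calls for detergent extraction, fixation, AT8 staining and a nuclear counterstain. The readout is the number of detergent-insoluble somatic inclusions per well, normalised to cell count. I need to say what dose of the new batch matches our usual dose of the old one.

Does extraction discard anything I need? It would matter if I were relating a neuron's function to its pathology and calling its negative neighbours healthy. In seeded P301S neurons, extraction can hide widespread diffuse and punctate AT8 staining. Findings differ among labs, so for that job I'd check unextracted seeded and unseeded cultures before adding an early-pathology class, and compare the neighbours' function with unseeded cells.

Here, though, insoluble inclusions are the endpoint itself. No cell is serving as a healthy functional control, and washing out soluble tau leaves exactly the material I want to count. I'll follow the protocol as written.

I'll extract every well for the same time, fix, stain and image with identical settings that don't saturate the inclusions. The unseeded wells will set the background. With batch labels hidden, I'll count inclusions, divide by cell number and plot the result against dose, treating independent platings as replicates. Then I'll read off the new-batch dose that matches our usual response, checking that it lies below the plateau, and report it with its uncertainty.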